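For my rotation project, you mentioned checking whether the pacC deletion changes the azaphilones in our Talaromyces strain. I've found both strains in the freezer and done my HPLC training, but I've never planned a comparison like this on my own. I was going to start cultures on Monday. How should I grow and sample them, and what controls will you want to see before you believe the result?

Grow both strains at buffered acidic and alkaline pH, because PacC acts mainly at neutral to alkaline pH and unbuffered cultures drift.

1. On Monday, plate both strains for fresh spores, allowing about a week. Confirm the deletion by PCR and check that the wild type is its parent.
2. Buffer our usual production medium to pH 4 with 100 mM citrate and pH 7.5 with 100 mM MOPS. Pilot both, dropping to pH 6.5 with MES if the mutant barely grows. Include a leaner medium in the pilot, since a rich one can sometimes hide a regulator's effect.
3. Inoculate 50 mL in 250 mL flasks at 100,000 spores per mL, and shake at 25 °C and 150 rpm in darkness.
4. Harvest four flasks per strain and pH on days 4, 7 and 10, recording pH and dry weight.
5. Extract freeze-dried mycelium with methanol, and filtrate with ethyl acetate after adjusting all samples to pH 3.
6. Run randomized samples on C18 with a water and acetonitrile gradient containing 0.1% formic acid, monitoring 390, 470 and 500 nm.

I'll want medium blanks, an internal standard added before extraction, peak areas per dry weight and an independent repeat. Any difference then needs LC-MS identification and a complemented strain or second independent mutant.

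Keep the nitrogen source identical within each comparison, since orange azaphilones react with amines and turn red, so color alone can mislead you.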